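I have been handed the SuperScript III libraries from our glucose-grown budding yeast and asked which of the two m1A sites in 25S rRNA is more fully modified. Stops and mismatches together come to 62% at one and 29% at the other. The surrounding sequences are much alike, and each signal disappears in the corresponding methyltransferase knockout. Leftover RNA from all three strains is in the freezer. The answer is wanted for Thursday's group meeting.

These counts can't give me an order, even a provisional one. Each is occupancy multiplied by the chance that the enzyme stumbles at that site, and similar flanks don't make those chances equal. The 29% site could be fully methylated and usually copied correctly.

On Thursday I'll show ranges of 62–100% and 29–100%, noting that they assume equal recovery of stopped and read-through cDNA. Meanwhile, I'll purify 25S rRNA from the frozen aliquots for nucleoside LC-MS with an isotope-labelled standard. Each knockout will give the remaining site's occupancy, and the two should add up to wild type.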